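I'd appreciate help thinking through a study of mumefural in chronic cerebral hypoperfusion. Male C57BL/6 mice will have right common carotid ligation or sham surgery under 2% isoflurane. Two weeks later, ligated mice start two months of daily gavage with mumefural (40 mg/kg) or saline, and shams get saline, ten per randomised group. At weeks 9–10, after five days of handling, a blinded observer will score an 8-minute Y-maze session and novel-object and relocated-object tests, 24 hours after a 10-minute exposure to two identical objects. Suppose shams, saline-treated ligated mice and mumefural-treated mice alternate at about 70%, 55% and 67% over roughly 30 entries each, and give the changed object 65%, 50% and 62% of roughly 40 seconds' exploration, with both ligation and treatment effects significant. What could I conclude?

My first question is whether these scores could reflect willingness to explore, since sluggish or anxious mice can look forgetful. That would require appreciable differences in participation, yet every group makes about 30 entries and explores the objects for about 40 seconds. Both are ample, and the scores are proportions. Surgery is also long past, and all groups share the handling and gavage, so activity or anxiety is an unlikely explanation.

I also wonder about vision, because carotid ligation can injure the retina on that side. However, the other eye should remain functional, and mice examine objects closely with their whiskers and nose. A one-sided deficit is unlikely to abolish novel-object preference while leaving exploration intact. A strong turning bias could distort alternation, but wouldn't explain both object tests.

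I would conclude that ligation impaired spatial working memory and 24-hour object recognition and location memory, and that mumefural, started two weeks later, substantially improved all three in these male mice, recovering roughly 80% of each deficit. I wouldn't claim complete normalisation or a particular mechanism. Because dosing continues through testing and there is no treated sham group, the design also doesn't separate lasting repair from ongoing cognitive enhancement.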